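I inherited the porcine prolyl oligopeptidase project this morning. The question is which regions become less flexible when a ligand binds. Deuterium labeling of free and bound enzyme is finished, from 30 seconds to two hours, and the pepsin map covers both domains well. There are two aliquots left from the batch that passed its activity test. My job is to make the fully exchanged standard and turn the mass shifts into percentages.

A single tube of enzyme in guanidine would assume that catalysis stops on mixing. Yet this protease can cut itself even at 6 M, although it ordinarily takes only short peptides. I could lose the denominators for peptides containing proline or alanine before pepsin ever sees them.

I'll therefore block aliquot A while it is still folded, trying a 13-fold molar excess of tight-binding covalent inhibitor for 30 minutes at 25 °C, and verify by assay. Aliquot B gets matching solvent. I need B because the adduct may hide the catalytic peptide in A.

Both then spend three hours at 25 °C in 6 M deuterated guanidine with reductant, at our labeling deuterium fraction, followed by our normal quench.

My percentages will be 100 × (labeled − undeuterated mass)/(control − undeuterated mass). A covers vulnerable peptides, and B covers the catalytic one if it remains intact. Anything absent from both stays uncorrected.

Neither the extent of loss nor the necessary dose is established, so I'll compare both with the map and see whether inhibitor rescues anything.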